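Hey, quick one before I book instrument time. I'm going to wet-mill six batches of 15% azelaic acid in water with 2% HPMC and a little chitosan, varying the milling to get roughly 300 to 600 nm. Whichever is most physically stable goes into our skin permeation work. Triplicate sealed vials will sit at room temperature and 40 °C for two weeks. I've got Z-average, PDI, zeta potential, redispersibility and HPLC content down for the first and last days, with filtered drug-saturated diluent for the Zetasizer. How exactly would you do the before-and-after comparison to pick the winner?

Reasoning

Comparing Z-average and PDI works when instability shifts the whole population within the range the Zetasizer can see, as it often does for very insoluble drugs. Azelaic acid dissolves at roughly 2 mg/mL at room temperature and considerably more when warm, so I need to think about what growth would look like here.

Dissolution during measurement is largely handled by your saturated diluent, provided it is saturated at the measurement temperature. Chemical loss is unlikely to separate the batches because the molecule is robust. Zeta potential won't rank them well either, since HPMC stabilizes sterically.

That leaves ripening. With this much drug in solution, material can move quickly from fine particles onto a few growing crystals, and cooling the 40 °C vials can deposit more. HPMC may slow that, but I wouldn't count on it stopping it. Crystals tens of microns long would settle out of the beam, leaving the surviving fines to give a nearly unchanged Z-average and perhaps a better PDI. Total HPLC content would still pass, and the crystals might shake up easily. So your whole panel could favor a batch that has lost much of its nanosized drug. I think that is a substantial risk, though I can't say it will happen within two weeks.

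I would therefore make one addition on both days, which is polarized light microscopy of undiluted, gently redispersed samples. Use the same cooling time, sample volume and magnification throughout, and score the number and length of crystals above a few microns in ten preset fields per vial.

Treat each vial as one replicate and compare each batch with its own starting values. Eliminate batches that cake, lose content or show clear coarse crystal growth, then choose the survivor with the smallest proportional Z-average change and a steady PDI. Let room temperature decide and 40 °C break ties. If all six grow crystals, change the stabilizer before starting permeation work.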